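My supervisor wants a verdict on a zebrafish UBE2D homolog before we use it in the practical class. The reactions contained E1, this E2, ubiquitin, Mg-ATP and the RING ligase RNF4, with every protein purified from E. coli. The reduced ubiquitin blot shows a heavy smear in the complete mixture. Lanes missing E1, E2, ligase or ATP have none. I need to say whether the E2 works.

The first thing to check is which protein could be making the linkages. A blank no-E2 lane can mislead with a truncated HECT ligase, which has its own catalytic cysteine and may give a smear with an E2 that cannot be charged. There I would need a dead E2 and a thioester gel. But RNF4 is a RING ligase and relies on the E2's chemistry, and bacterial expression brings along no second E2. The ordinary reading of these dropouts holds. I'll report the E2 as active and aliquot it for the class.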